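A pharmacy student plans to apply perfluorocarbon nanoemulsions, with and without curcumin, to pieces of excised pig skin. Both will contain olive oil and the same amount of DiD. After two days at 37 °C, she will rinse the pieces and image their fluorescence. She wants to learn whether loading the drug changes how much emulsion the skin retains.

1. What could a hasty reading of weaker fluorescence get wrong?

It could blame poor retention for a difference in the emulsions themselves. DiD emulsions can be dimmer with curcumin despite well-separated peaks, while DiR emulsions stay similarly bright. This is only lightly tested, in one cell-free composition, and skin may behave differently.

2. How can she tell whether her formulations are comparable?

For each candidate dye, she makes loaded and unloaded batches at least in duplicate, using one stock on one day and her final recipe. After identical storage, she reads them together at full strength and at 1:2, 1:4, 1:8 and 1:16 in water. The loaded-to-unloaded ratio should equal 1 within batch variation.

3. Is a match enough to begin?

No, because both dyes lose signal in such emulsions at 37 °C. She also needs to compare aliquots incubated for her two days with aliquots kept at 4 °C. She should try DiR first, and begin the skin work with a dye that both matches and survives the incubation.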